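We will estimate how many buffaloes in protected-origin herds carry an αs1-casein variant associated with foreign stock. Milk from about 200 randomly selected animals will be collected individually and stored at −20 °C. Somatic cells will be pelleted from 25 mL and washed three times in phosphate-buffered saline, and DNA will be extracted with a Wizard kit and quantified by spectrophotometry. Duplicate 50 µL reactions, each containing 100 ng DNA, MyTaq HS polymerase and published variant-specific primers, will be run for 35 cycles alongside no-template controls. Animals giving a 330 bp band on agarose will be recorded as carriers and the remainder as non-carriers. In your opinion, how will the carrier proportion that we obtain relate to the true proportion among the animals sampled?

My first concern is that a failed reaction and a non-carrier both give an empty lane, so I want to know how close this assay runs to failure. At roughly 100,000 somatic cells per mL, 25 mL contains 2.5 million cells, or about 15 µg of DNA. Even if freezing and washing lose 90%, that leaves fifteen times the amount needed for a reaction.

Each 100 ng contains roughly 15,000 variant copies in a heterozygote. A visible band requires around ten billion molecules, which I would expect after about 23 to 26 reasonably efficient cycles. With 35 cycles, even a tenfold overestimate of DNA by spectrophotometry uses only three or four of the spare cycles, and a 330 bp target tolerates considerable fragmentation. Calcium, fat and protein could inhibit the polymerase, but three washes and a purification should remove most of them. I would expect occasional bad extracts, which duplicates would not rescue, but not widespread failure. If the true proportion were 20%, losing 5% of extracts would give 19%. About a quarter would have to fail to bring it down to 15%.

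That sensitivity also makes me consider false positives, from mispriming or traces of another animal's milk. Established variant-specific primers under their intended conditions should discriminate adequately, and clean individual collection should limit carryover. The no-template controls would reveal reagent contamination, though not contamination during milking. I see no particular reason to expect a substantial excess.

I therefore expect your proportion to be close to the true proportion among the sampled animals, with perhaps a slight underestimate from failed extracts. Heterozygotes and homozygotes both count, so this is carrier frequency rather than allele frequency. A known carrier in each run and a control amplicon on the negative extracts would let you confirm that the shortfall is small.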